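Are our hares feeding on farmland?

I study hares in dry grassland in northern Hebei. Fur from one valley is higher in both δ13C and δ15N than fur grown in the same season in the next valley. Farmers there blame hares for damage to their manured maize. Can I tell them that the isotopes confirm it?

Best answer: Not yet. Wild amaranth, saltwort and foxtail could leave the same signature. Such C4 herbs can run about 1–5‰ above neighbouring C3 herbs in δ15N, averaging near 2.3‰ in your part of China.

Get each population's C4 fraction from δ13C, multiply the difference by 2.3‰, and take that off the nitrogen gap. Repeat across the range. Unless a surplus stands clear of the uncertainty, wild food is an adequate explanation.

The pattern has only mixed support, so test it on both plant types from unmanured spots in each valley.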